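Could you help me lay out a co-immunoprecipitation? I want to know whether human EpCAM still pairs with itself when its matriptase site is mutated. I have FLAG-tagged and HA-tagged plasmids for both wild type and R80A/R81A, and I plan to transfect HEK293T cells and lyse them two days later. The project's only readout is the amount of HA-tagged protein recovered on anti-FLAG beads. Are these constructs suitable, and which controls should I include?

Your constructs are suitable. R80A/R81A causes trouble when it has to do EpCAM's job in a mouse intestine. Homozygotes have a severe leak and die young, much like knockouts, which is why a knock-in calls for a single change at Arg80. You are measuring only association in transfected cells, where the human double mutant dimerizes, so an ordinary co-immunoprecipitation will answer your question.

1. Transfect one dish with the two wild-type plasmids and another with the two mutant plasmids. Keep the plasmid ratio and total DNA equal.

2. For each version, include a dish with the HA plasmid and empty vector. This shows how much HA-tagged protein sticks to the beads without bait.

3. Express each tagged protein separately as well, and mix those lysates afterward. This reveals association that occurs after lysis.

4. At two days, lyse the cells on ice in a mild nonionic detergent with protease inhibitors. Clear the lysates by centrifugation, match their protein concentrations, and save a portion of each as input.

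5. Incubate with anti-FLAG beads in the cold, wash every sample identically, and elute.

6. Run inputs and eluates on a reducing gel and blot for both tags. Check that wild type and mutant are expressed at similar levels, and keep the signals within the linear range. If a tag is at the amino terminus, remember that cleavage of wild type can separate it from the main band.

7. Subtract the no-bait background from the recovered HA signal, divide by the recovered FLAG signal, and compare mutant with wild type across independent transfections.

Recovery clearly above both controls supports the conclusion that the mutant associates with itself in these cells. Go ahead with the R80A/R81A plasmids you already have.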